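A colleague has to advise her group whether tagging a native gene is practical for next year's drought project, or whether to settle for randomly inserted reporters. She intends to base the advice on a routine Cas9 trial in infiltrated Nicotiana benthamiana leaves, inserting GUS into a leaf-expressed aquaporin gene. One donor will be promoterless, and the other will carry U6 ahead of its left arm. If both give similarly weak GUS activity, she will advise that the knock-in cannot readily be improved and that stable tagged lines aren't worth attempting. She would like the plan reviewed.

Her only U6 donor has the promoter on the left. In transient N. benthamiana assays at NbPGK, that placement gives no detectable gain, yet U6 on the right raises reporter signal about fourfold. She could therefore abandon the tagged lines over a donor that needs only rearranging. The side difference is established only at that locus, so for her aquaporin the right end is the leading candidate and both belong in the trial.

1. Build promoterless, forward left-U6 and reverse right-U6 donors. Each needs 1-kb arms, in-frame GUS with an intron, and two flanking guide sites for release. Change any guide sites within the arms synonymously.
2. Put all three in the same Cas9 and guide vector. Since the locus is new, also prepare each without nuclease, as unintegrated donor might contribute signal.
3. Suspend Agrobacterium at OD600 0.8 in 10 mM MgCl2, 10 mM MES and 150 µM acetosyringone, pH 5.6. Leave it for 3 hours at room temperature, then infiltrate plants four to six weeks old.
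4. Two days later, pool three leaves per plant and measure GUS. Subtract each donor's no-nuclease reading and normalize to the promoterless donor. Run three independent experiments.
5. Choose the placement that most raises nuclease-dependent signal. Only if neither does should she turn to the Cas9 variant vCas9 or donor tethering as a rescue.
6. Regenerate plants with the chosen donor and sequence both junctions.

Right-end donors do give stable N. benthamiana knock-ins. For the best yield, she should fuse integration-defective piggyBac (R372A/K375A/D450N) to the C-terminus of vCas9 and flank the reverse-U6 donor with piggyBac terminal repeats, which lets the fusion tether it. That arrangement yields roughly one knock-in per ten regenerated plants.

My recommendation is to keep native tagging in the drought project, add the right-end construct now, and schedule regeneration with the winner of the three-donor trial.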